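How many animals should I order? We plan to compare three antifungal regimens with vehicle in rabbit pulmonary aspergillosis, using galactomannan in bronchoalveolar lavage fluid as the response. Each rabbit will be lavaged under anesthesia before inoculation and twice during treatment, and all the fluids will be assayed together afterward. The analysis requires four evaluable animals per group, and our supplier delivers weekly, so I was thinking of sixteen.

Sixteen works only if every animal proves evaluable, and you won't look at the sample that decides this until the experiment is over. When unsuitable subjects are identified that late, the losses fall by chance across the groups and cannot be made good. Small groups suffer most.

Some uninfected rabbits carry persistently high galactomannan in serum, for reasons not yet identified. Whether their lavage fluid is also positive is an open question. If it is, they could make a good regimen look ineffective, or have to be dropped. Were a third affected, each group of four would have a 41% chance of ending with two or fewer.

So let baseline results decide the order. Assay the pre-inoculation lavage promptly, with paired serum, before allocating anyone. This should show whether the background reaches your specimen. Prespecify a lavage cutoff and check it against uninfected animals, since the serum threshold may not transfer. Confirm positives on fresh samples and replace persistent ones, leaving time for another delivery.

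Expect to screen 16/(1 − p) rabbits, where p is the fraction rejected. That means 24 at one-third, but the figure is a weakly supported one for serum, so estimate p from your first delivery before buying many extras.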